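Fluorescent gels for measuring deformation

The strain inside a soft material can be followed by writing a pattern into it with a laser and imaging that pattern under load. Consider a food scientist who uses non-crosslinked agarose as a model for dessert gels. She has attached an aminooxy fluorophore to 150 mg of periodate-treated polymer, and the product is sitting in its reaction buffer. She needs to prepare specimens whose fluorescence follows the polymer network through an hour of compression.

The natural workup is a series of water baths. However, a dye that dissolves readily in water does not necessarily leave agarose readily. Tens of percent of the fluorescence may remain mobile after weeks, partly because labeling is confined to chain ends and the bound signal is small. Such dye moves independently of the network and fades the pattern.

The remedy is to dissolve the network itself. DMSO breaks the hydrogen bonding between chains, and acetone brings the polymer back out of solution. Work in subdued light with solvent-resistant filters.

1. Remove the buffer by filtration, and pass 100 mL water, 150 mL acetone and 5 mL DMSO over the solid.
2. Stir it in 20 mL DMSO until none remains undissolved, which takes roughly 90 minutes.
3. Add acetone until dense precipitate stops appearing.
4. Collect the precipitate, wash with 100 mL acetone, and steep overnight in 200 mL acetone.
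5. Collect it again, washing with 50 mL water and then 100 mL acetone.
6. Dry it in air for two days and keep it sealed at 4 °C.

Purity must be judged within the gel, since slowly escaping dye may be undetectable in a wash. The appropriate test is fluorescence recovery after photobleaching (FRAP). Prepare a 1.5% gel using boiling water, and submerge it once set. Focus a confocal microscope about 100 µm above the glass, record the starting intensity Ipre, bleach a 10 µm spot and immediately record I₀. Monitor several such spots for about 500 seconds, and one for 1–2 hours.

The plateau of R(t) = [I(t) − I₀]/[Ipre − I₀] estimates the mobile fraction. Water-washed material serves as a positive control. Any recovery in the purified gel, or a spot that resists bleaching, calls for repeating the purification.

Experience with this procedure is limited to a couple of dyes, so test each new conjugate. It is unsuitable for crosslinked agarose, solvent-sensitive ligands and gels containing cells.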